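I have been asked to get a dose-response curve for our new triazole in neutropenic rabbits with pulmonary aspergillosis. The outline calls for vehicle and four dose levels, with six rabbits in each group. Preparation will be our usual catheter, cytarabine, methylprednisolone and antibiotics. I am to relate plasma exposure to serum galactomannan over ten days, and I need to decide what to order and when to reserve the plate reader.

I need the reader before inoculation. Some rabbits prepared like ours start above an index of 3 and stay flat, giving no readable response. The support for this is thin, but losses can reach about a third, which would leave me four per group if they fell evenly.

The signal is probably false. Since I can't say whether it arrives with the animal or develops during preparation, I'll test at both points, repeating arrival positives during acclimatization. Anything above 3 is out, and weaker positives get retested.

For persistent arrival positives, I'll query the supplier and feed and try screened reserves, though that remedy is unproven. New positives after preparation mean testing drugs and fluids and reviewing feed before preparing more animals.

If one slips through, I'll keep its pharmacokinetics and discard its galactomannan. Subtracting its baseline would fake complete suppression. Before fitting, I'll check group sizes and that the controls rise.

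Later sera can wait for one run, but I won't allocate or inoculate any rabbit until I've read its negative baseline.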